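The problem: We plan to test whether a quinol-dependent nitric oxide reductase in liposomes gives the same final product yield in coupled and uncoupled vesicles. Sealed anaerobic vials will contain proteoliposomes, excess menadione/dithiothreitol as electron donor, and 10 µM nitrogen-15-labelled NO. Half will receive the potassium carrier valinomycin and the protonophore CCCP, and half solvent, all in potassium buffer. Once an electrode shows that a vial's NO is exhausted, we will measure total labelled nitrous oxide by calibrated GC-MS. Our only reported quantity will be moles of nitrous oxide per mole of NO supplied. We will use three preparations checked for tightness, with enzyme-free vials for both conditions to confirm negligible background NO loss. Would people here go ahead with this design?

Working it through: Two NO molecules make one nitrous oxide, so complete conversion should give 0.5 mole per mole in either condition. A membrane potential could slow the enzyme, and the ionophores could partly inhibit it, but each vial is sampled only after its NO is exhausted. Rate differences therefore drop out, as do differences in enzyme loading and orientation.

Competing NO consumption would matter more. Reduced menadione and thiols can react with NO, septa can leak, and the electrode consumes a little of what it measures. Enzyme-free vials for both conditions already test these losses. Nitrous oxide will partition into any headspace, but the calibrated measurement covers the total, and the label excludes ambient gas. None of this calls for a change.

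What remains is whether the two conditions really differ in coupling. Dithiothreitol is a nucleophile as well as a reductant, and it is known chemistry, rather than something deducible from this design, that thiols can add to CCCP and weaken its uncoupling activity. Here the thiol is in excess throughout the incubation. Valinomycin would still collapse the electrical potential in potassium buffer, but a pH gradient could persist. The small NO dose does not rule that out, because 10 µM of proton uptake becomes 10 mM if the vesicles enclose a thousandth of the volume.

Whether enough CCCP would be lost is uncertain, and internal buffering may keep the gradient small. However, the yield cannot reveal the failure, since equal values are expected whether or not uncoupling works. A tightness check in plain buffer would also miss it.

The design should go ahead, with the planned tightness check carried out in the full donor mixture. After an incubation as long as the assay, an imposed pH gradient should persist with solvent and collapse with the ionophores. Provided it does, the comparison is sound, and both conditions will very probably give close to 0.5 mole of nitrous oxide per mole of NO.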